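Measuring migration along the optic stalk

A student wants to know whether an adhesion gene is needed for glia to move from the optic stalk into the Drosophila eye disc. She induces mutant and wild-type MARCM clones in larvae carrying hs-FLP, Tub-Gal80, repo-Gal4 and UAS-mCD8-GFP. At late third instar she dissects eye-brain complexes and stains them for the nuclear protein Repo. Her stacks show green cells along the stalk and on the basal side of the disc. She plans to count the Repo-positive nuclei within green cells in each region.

The planned count is sound. Larval eye-brain mosaics do hold a trap when GMR-Gal4 is used to label axons: Bolwig's nerve remains fluorescent despite Tub-Gal80, so one bundle crosses the stalk even when there are no clones. It must then be identified and omitted from axon counts.

Here the driver is repo-Gal4, which is active in glia and does not drive the reporter in the photoreceptor neurons that form this nerve. The objects counted are also glial nuclei, which an axon bundle cannot supply. Green glia lying beside the nerve therefore belong in the count like any others.

The student should code her samples and match them for age by the number of ommatidial rows. She should mark the boundary between stalk and disc by a fixed rule, then step through each stack, recording every Repo-positive nucleus in a GFP-positive cell once. Dividing the disc count by the combined disc and stalk count gives the fraction of labeled glia that lie in the disc. She can compare this fraction between genotypes, with each larva as one replicate.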